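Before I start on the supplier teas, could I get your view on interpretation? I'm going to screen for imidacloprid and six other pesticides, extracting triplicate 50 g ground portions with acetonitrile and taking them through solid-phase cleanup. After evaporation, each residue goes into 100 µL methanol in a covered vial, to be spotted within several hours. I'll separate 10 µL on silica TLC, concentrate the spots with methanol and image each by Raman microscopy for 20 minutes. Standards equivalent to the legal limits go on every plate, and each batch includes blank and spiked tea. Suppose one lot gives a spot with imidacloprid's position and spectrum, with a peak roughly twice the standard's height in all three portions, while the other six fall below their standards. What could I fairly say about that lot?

I start from what sets the peak height, which is the amount of compound in the laser's sampling volume. Could the wait in methanol double that? A sample at the limit would have to lose about half its solvent in all three vials. That is unlikely over several hours with properly covered vials. Imidacloprid should also be stable for that long away from strong light, and degradation would lower its signal. The spiked tea would reveal substantial drift for any of the seven.

Next I ask what I would see without imidacloprid. Caffeine or pigments surviving cleanup could give a spot or a fluorescent background, but hardly imidacloprid's position and spectrum together. A clean blank tea would make that explanation weaker still.

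I am more cautious about the exact factor of two, because spot size and recovery affect height. Still, imaging the spots and finding the same excess in three portions argues against a chance dense patch. Extraction losses would understate the residue, so they matter mainly for the six low results, and the spiked tea checks that.

With the blanks and spikes behaving properly, I would report that the lot screens positive for imidacloprid and probably exceeds its limit, with a signal about twice that of the limit standard. The other six screen below their limits, which does not mean they are absent. I would hold the lot and obtain a confirmatory concentration by LC-MS/MS for any formal rejection.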